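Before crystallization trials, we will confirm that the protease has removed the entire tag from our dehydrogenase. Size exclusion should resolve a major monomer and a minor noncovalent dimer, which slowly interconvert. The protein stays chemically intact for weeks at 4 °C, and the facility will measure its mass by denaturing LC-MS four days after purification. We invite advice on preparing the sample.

Reviewer's comment: Four days is long for a sample whose components are still exchanging, since waiting replaces the original forms with later ones. Here the minor dimer could become the major species. For crystallization that would matter: ageing could supply more dimer, and you would separate just before setting trays, because only one fresh species might crystallize.

To mislead, however, the drift must change what you measure. Denaturing LC-MS pulls noncovalent dimers apart, so every ratio yields the same chains. Combine a little of both peaks, refrigerate it until your slot, and compare the observed mass with those calculated for tagged and cleaved protein.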